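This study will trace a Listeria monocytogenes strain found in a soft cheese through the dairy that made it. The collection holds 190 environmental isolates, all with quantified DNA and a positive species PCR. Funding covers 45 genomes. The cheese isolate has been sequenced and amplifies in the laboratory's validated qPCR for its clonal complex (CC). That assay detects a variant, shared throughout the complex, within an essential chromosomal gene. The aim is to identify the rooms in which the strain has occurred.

Isolates will be screened with the target assay, and clear negatives will be excluded. Such exclusion is unsafe when the marker is dispensable. The CC9 marker lmo1118, for example, can be absent from some members of a single clone, so negatives must be assigned to another complex before they are dropped. Our target lies in an essential gene, which a viable isolate cannot simply delete. Testing negatives for other complexes would therefore add work with little prospect of recovering a match.

1. We will run known positive and negative isolates at the DNA concentration used for the collection. The cycle threshold cutoff will sit just above the early cluster of true positives.

2. Each isolate will be tested on a plate that includes the cheese isolate, an isolate from another complex and a no-template control. Plates with failed controls will be repeated.

3. Clear positives will become candidates, and clear negatives will return to storage. Intermediate results will be repeated from fresh DNA and retained as candidates if still ambiguous.

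4. If there are 45 candidates or fewer, all will be sequenced. Otherwise, we will spread the selection across rooms and sampling dates and list the remainder as unresolved.

5. Each genome will be compared with the cheese isolate by whole-genome multilocus sequence typing, using a match criterion fixed beforehand. A positive qPCR alone will not count as a match, because one complex contains many distinct strains.

6. The report will map confirmed matches by room and date, show where unresolved candidates were collected, and record clear negatives as outside the target complex.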